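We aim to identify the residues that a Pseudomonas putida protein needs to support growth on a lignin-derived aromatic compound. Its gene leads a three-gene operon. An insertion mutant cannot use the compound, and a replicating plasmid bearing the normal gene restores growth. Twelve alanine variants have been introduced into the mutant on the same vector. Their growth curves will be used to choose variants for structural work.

Establish downstream expression and locus structure in each assayed strain before ranking any variant. These plasmids could recombine with the chromosome and restart the two later genes, making an inactive variant appear functional. Replicate clones could all behave this way, and an empty vector lacks the homology to reveal it. The mechanism is inferred from little evidence, so we will test for it directly.

1. Harvest RNA from the growth-assay cultures, including wild type, mutant and empty-vector controls. Quantify both downstream transcripts by RT-qPCR.
2. Test each plasmid-bearing clone for integration by junction PCR and for loss of the insertion using chromosomal primers beyond the cloned region. Neither retained resistance nor recovery of free plasmid excludes integration.
3. Rank the variants by growth rate if the normal gene rescues with downstream genes silent and the compared clones retain the original mutant locus.
4. If downstream expression returns, withhold the ranking. Rebuild the panel in an unmarked in-frame deletion, expressing variants from a distant site with minimal shared sequence, and verify expression before repeating the curves.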